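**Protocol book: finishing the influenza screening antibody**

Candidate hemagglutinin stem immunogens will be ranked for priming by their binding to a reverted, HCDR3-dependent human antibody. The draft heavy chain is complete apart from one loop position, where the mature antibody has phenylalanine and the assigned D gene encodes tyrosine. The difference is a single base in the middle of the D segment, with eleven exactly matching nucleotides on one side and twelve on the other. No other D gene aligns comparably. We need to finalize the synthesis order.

Antibody junctions vary between people because segment ends are trimmed and extended anew in every rearrangement. When a screening construct has an ambiguous residue at such a boundary, we therefore use the commonest residue in matching junctions from unexposed donors. Here, however, long exact D matches flank the difference. The position is clearly templated, so ordinary reversion to tyrosine is correct and needs no repertoire search.

1. Confirm the base in the original reads, to exclude a sequencing error.
2. Record the D allele, reading frame and flanking matches, because these justify treating phenylalanine as a somatic change.
3. Restore tyrosine even if affinity may fall, since naive cells using this stretch of the allele in this frame will encode it.
4. Check the other templated reversions in both chains, because overlooked mutations can inflate binding.
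5. Order and express the antibody, then run the screen with the mature version as a positive control for antigen quality.
6. Follow up hits with varied natural precursors, as any single construct represents only one junction.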